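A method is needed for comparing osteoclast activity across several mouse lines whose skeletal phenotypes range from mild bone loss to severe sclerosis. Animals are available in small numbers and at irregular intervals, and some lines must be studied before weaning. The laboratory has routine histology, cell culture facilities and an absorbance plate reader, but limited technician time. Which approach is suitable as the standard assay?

The most suitable standard for every line is a resorption assay using osteoclasts grown on bovine bone slices, with CTX-I in the medium measured by ELISA and normalised to osteoclast number. Unlike serum markers, it is not confounded by skeletal mass or limited by pup blood volume. Serum CTX can be well above normal in sclerotic mice whose osteoclasts barely resorb, probably because there are so many of them. Dividing by TRAcP 5b is not a safe correction, since the same defect may impair TRAP secretion.

Spleen is the best common source of precursors, because it is accessible in both young and severely sclerotic animals. Cells can be frozen as mice become available and run in batches, with littermate controls and a shared wild-type reference stock. Recovery after thawing should be validated first.

Expand cells in 30 ng/ml M-CSF, seed about 20,000 per slice in triplicate, and add 50 to 100 ng/ml RANKL. Feed every two to three days and collect a fixed 72-hour supernatant around days 10 to 14, including a cell-free slice as a blank. Count TRAP-positive multinucleated cells. Medium TRAP activity saves time but also depends on secretion, so use it only once it has been checked against counts for each line. Aim for about six mice per genotype, and retain the slices for pit staining.

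Culture can miss defects driven by osteoblasts or hormones, so fix one tibia from every animal for TRAP histology. Serum CTX is a useful supplement for adults with mild bone loss.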